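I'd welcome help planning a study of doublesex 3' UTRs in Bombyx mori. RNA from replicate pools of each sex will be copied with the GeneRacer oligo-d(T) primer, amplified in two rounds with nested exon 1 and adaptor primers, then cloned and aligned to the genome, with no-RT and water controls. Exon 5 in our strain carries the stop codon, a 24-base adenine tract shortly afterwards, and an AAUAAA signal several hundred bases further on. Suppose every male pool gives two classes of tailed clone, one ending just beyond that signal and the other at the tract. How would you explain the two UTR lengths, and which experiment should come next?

Consider one full-length male transcript. It offers oligo-d(T) two landing sites, the poly(A) tail and the encoded 24-base adenine tract, which is long enough to bind the primer stably. Priming at the tail copies the whole UTR. Priming at the tract leaves the downstream sequence behind and attaches the same adaptor, with the primer itself supplying an apparent tail. An internally bound primer can also obstruct copying from the true end.

Both cDNAs contain exon 1, so both survive nested PCR, and amplification and cloning favour the shorter one. Alignment then shows two ends from a single RNA. The no-RT and water controls stay clean because the product comes from genuine RNA, and every male pool agrees because each carries the tract.

Real cleavage at the tract remains possible, but no nearby upstream signal is described, and internal priming should produce these clones anyway. The distal end, just beyond AAUAAA, is credible provided the genome there is not also adenine-rich.

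The likeliest explanation is therefore one UTR ending at the distal site, plus an internal priming artefact. The next experiment should be 3' RACE in which an adaptor is ligated to the RNA's 3' hydroxyl and reverse transcription is primed from that adaptor, without oligo-d(T). A real short isoform would end at the tract with untemplated adenines beyond the encoded 24, whereas only distal tailed ends are expected. A polyadenylated synthetic long transcript, run through both methods, would show whether one RNA yields both original clone classes.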